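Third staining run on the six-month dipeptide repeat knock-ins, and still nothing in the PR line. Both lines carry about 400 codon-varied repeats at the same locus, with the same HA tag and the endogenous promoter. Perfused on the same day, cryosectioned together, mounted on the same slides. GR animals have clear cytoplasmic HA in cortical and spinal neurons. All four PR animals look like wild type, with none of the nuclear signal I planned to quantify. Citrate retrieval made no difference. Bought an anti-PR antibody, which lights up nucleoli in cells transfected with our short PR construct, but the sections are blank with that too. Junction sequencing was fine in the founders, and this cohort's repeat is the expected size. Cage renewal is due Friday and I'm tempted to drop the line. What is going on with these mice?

Most likely the mice make polyPR that staining can't detect, so keep the line. Long polyPR at endogenous levels can be invisible in sections even when identically tagged polyGR stains clearly. Both antibodies need enough accessible epitope, so they can fail together, and your short, overexpressed construct doesn't predict detectability or location here. The cause is uncertain, possibly conformation or low abundance, so confirm expression in lysate.

Homogenise unfixed cortex in RIPA with 2% SDS, sonicate, and spin at 13,000g for 20 minutes at room temperature. Run a sensitive PR sandwich immunoassay on the supernatant, with wild type for background and GR for specificity. Meanwhile, you can dot blot with both antibodies, including the pellet solubilised in urea and a transfected-cell control, though a blank is inconclusive.

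Run RT-qPCR on cortex from PR, GR and wild-type animals, with one primer across an upstream exon junction and one in the shared tag, avoiding the repeat. Include DNase treatment and no-RT controls. That is feasible by Friday. If PR RNA is low or absent, check splicing by RT-PCR and look for a retained selection cassette or promoter methylation. A cassette can often be crossed out, whereas silencing probably means trying another founder.

If lysate is negative, check assay sensitivity and get long-read sequencing of the whole insert, since sizing would miss a frameshift or premature stop. A broken reading frame means another founder or a remake. With an intact sequence, PR may be poorly translated or rapidly cleared. Assaying young animals and staining for NeuN would test for early expression followed by silencing or cell loss.

If lysate is positive, report PR as expressed with unknown localisation, showing the blank sections beside the RNA and protein data. You could pilot pH 9 retrieval, brief formic acid or tyramide amplification, ideally alongside tissue with known PR aggregates, but there is no established fix. Shelve the nuclear quantification unless signal exceeds wild type. Keep phenotyping, including lumbar motor neuron counts at twelve months, because unstainable polyPR can still cause neuron loss.

On Friday, I'd renew two or three breeding cages, keep the ageing cohort and freeze sperm. Drop the line only if the allele is broken or a validated, sensitive immunoassay finds no protein, unless very low expression would still serve your project.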